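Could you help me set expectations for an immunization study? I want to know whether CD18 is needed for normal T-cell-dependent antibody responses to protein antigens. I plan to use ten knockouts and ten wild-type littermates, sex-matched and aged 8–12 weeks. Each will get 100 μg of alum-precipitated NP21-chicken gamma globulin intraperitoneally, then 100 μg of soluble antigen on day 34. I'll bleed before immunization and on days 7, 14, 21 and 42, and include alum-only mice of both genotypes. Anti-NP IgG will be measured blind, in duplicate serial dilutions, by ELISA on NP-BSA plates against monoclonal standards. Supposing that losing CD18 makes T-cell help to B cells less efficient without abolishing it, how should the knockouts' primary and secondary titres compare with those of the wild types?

The detail that stands out is NP21 at 100 μg in alum, which is a very strong stimulus. About 21 haptens per carrier cross-link B-cell receptors efficiently and let NP-specific B cells capture and present a great deal of carrier peptide. The response still needs T cells, but CD18, as part of LFA-1, largely works by stabilizing cell contacts and lowering the amount of antigen needed for activation. Abundant, multivalent antigen can therefore compensate for just the sort of partial defect you propose. Giving both genotypes the same dose doesn't cancel this, because the wild types may already be near their ceiling while the knockouts catch up.

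I would not count on a clear, sustained deficit. The knockouts may lag at days 7 and 14, but their titres could well approach wild-type levels later, especially at day 42 after another 100 μg. The size of any remaining gap can't be predicted. Similar titres would show that CD18 is dispensable under this strong stimulation, while leaving open whether ordinary protein responses need it.

To answer that question, add groups given a lightly substituted conjugate, around NP2 to NP4, and an unmodified protein such as CGG, ideally including a lower dose of roughly 10 μg. Also measure anti-CGG IgG in the sera you already plan to collect. Less efficient help should show most clearly as reduced primary and secondary titres against the weaker immunogens.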